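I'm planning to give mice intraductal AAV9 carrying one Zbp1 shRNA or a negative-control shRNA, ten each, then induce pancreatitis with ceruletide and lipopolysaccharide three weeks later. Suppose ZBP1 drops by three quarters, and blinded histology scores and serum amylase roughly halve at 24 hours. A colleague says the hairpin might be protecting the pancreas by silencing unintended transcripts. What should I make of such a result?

Most of the handling here is biologically active. Ductal infusion can injure the pancreas, AAV can stimulate innate immunity, and abundant hairpin can compete with endogenous microRNAs. However, both arms receive these insults, and three weeks allows the acute response to subside. Ceruletide and lipopolysaccharide are also shared. To halve injury, the background effects would have to differ substantially between arms, which is unlikely with matched vector dose and preparation quality. A toxic control hairpin would probably show as abnormal histology before induction.

The colleague identifies something the control cannot match, since each hairpin has its own seed sequence and partially represses its own set of transcripts. Some such silencing is likely. To explain this result, though, those generally modest changes would have to fall on pathways that limit injury and be strong enough to halve both readouts. That is possible, but it requires more coincidence than a 75% loss of ZBP1, a nucleic acid sensor that promotes inflammatory cell death, producing protection in the expected direction. Agreement between amylase and histology supports real protection, although it does not identify the target.

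Lipopolysaccharide and tissue injury also induce interferon, which raises ZBP1. A less inflamed pancreas could therefore contain less ZBP1 as a consequence of protection. This is unlikely to explain the whole drop with a validated hairpin, and measuring knockdown before induction would separate the two.

The result should be read as good evidence that this vector reduces pancreatitis at 24 hours, most probably by lowering ZBP1. Off-target silencing is the less likely explanation and is no reason to discard the finding. A firm claim that ZBP1 is responsible would need the protection to be reproduced with a second hairpin bearing a different seed, or reversed by hairpin-resistant Zbp1.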